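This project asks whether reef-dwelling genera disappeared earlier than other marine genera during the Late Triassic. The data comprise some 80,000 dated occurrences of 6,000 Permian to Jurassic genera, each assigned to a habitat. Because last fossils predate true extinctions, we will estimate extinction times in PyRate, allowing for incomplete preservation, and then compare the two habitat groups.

Inferred extinction times depend on preservation rates, so those must be secured first. Our dataset requires Gibbs sampling, and we will omit Gamma heterogeneity among lineages (-mG), because the pairing can yield steady-looking chains with conflicting preservation rates. Before comparing habitats, we will overlay ten age-randomised replicates bin by bin, investigate large discrepancies with independent chains on fixed ages, and confirm the expected near-identity with Metropolis-Hastings on a subset. Since unequal preservation could itself mimic earlier extinction, we will also repeat the habitat comparison on smaller subsets using Metropolis-Hastings with -mG.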